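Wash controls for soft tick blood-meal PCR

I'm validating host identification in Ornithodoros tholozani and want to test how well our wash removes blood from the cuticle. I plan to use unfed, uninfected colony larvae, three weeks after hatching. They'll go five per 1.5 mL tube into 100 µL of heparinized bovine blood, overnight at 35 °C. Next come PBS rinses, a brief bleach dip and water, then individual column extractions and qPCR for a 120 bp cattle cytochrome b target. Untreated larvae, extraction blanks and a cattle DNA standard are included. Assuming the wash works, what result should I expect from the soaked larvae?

A clean cuticle only gives a negative PCR if there is no cattle DNA inside the tick, because the extraction takes in the whole animal. So the prediction depends on what else could put the target in that tube.

One route is the colony, which may be maintained on bovine blood. Carryover from the mother's meal through the egg into a three-week-old larva should be slight at most, and your untreated larvae would reveal it. Bovine material in reagents, such as BSA, is similarly covered by the blanks. Heparin could push the other way by inhibiting PCR, but little should survive rinsing and column purification.

The soak is harder to dismiss. These are living, hungry soft tick larvae, old enough to feed and belonging to a species that takes its meals quickly. You are putting their mouthparts in blood that cannot clot, near host temperature, for a whole night. Ticks tolerate submersion well, and immersed larvae can swallow the surrounding liquid without any skin or membrane to pierce. Your contamination step could therefore act as an artificial feed. They wouldn't have to engorge, either: a nanolitre of blood holds several white cells and hundreds of platelets, giving plenty of mitochondrial copies for a 120 bp assay. A brief bleach dip won't reach DNA in the gut, which is exactly why it is usable for blood-meal work.

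I would therefore expect some, and possibly most, soaked larvae to test positive even with a perfect wash, with Cq values varying according to how much each drank. I can't be sure of the proportion, but ingestion is likely enough that you couldn't interpret a positive as wash failure, even in a larva that looks flat.

Replace the overnight soak with a few minutes of coating freshly killed, intact larvae in cold blood, then let it dry on. Leave some of those unwashed to show that coating deposited detectable DNA. With that design, an effective wash should give negatives.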